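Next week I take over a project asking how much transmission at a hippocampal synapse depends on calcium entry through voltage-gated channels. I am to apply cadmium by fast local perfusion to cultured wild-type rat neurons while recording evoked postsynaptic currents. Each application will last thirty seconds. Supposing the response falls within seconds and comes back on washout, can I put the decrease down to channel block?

Seconds to act, with recovery on washout, is the timing of a drug binding and leaving. Altered transcription could not empty a terminal of release proteins and refill it on that schedule.

The case that would worry me is removing the channel by sustained knockdown. In fly larval motor neurons, RNAi against the calcium channel gene cac also lowers Rbp mRNA, so weak release there cannot simply be charged to the channel. If I were expressing a hairpin for days, I would measure the closest partners' transcripts and proteins before interpreting anything. My neurons have no knockdown, and each is its own control moments earlier. A transcript panel has nothing to explain here.

What I need is sound pharmacology.

1. I'll use a HEPES-buffered solution without phosphate, keeping calcium, magnesium and temperature the same in every perfusion line.
2. I'll stimulate at a constant low rate until the baseline is stable, then switch between two drug-free lines to check for a flow artifact.
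3. I'll apply 100 µM cadmium for thirty seconds, confirming that the presynaptic cell still fires on every stimulus.
4. I'll wash until the response levels off. Series resistance gets monitored throughout, and I'll exclude recordings in which it shifts by more than 20%.
5. I'll compare miniature current amplitudes with and without the blocker, to check that postsynaptic sensitivity is steady.
6. For each cell, I'll calculate fractional block as 1 − (plateau amplitude in cadmium / baseline amplitude), and report recovery alongside it. The summary will include a confidence interval that allows for cells coming from the same culture.

Cadmium blocks several channel subtypes, so my statement will be about voltage-gated calcium channels as a class. With those routine controls in order, I'll attribute a rapid, reversible decrease to channel block and leave the qPCR out.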